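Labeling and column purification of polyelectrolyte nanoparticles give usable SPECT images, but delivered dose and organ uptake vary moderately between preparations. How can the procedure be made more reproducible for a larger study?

Start by measuring particle recovery separately from radioactivity. Variable column losses are the likeliest cause, so equal activities may contain different particle masses.

1. Fix the labeling conditions, including particle mass, pH, time, temperature and radionuclide age, using aliquots of one batch.
2. Standardize purification with a fresh column, a constant load volume and a fixed collection window. Measure retained activity, and quantify particles with a polymer assay or trace fluorescent tag.
3. Check size before and after the column, since desalting into PBS can create micron-scale aggregates that may shift organ uptake. If the main population is well below 200 nm, pass the pool through a sterile 0.22 µm PVDF filter, confirming recovery and cargo retention for your formulation.
4. Set release criteria for the final injectate, such as radiochemical purity of at least 95% by iTLC, size within 15% of target and PDI below 0.2. Confirm label stability in serum beforehand.
5. Give a constant particle mass, measured after any filtration, topping up with unlabeled particles, at a fixed time after purification.
6. Measure delivered activity by counting the syringe and catheter before and after, subtracting tail activity and correcting for decay.
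7. Keep anesthesia, imaging time and reconstruction constant, and spread every treatment group across preparations so batch can be included in the analysis.

Three practice preparations should reveal which step varies most. If it's the column, try labeling and purifying one polymer before assembly, or omit purification when incorporation reliably exceeds 95% and the mixture is injectable. Use the remaining variation in a small animal pilot to size the study.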